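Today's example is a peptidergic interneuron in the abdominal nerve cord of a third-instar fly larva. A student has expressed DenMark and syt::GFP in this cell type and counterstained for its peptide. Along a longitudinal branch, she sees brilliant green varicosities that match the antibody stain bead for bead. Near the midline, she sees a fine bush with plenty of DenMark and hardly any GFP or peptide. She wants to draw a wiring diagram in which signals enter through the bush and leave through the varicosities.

Notice that the GFP matches the peptide bead for bead. Peptides are stored in dense-core vesicles, whereas classical transmitters are stored in small clear vesicles, often elsewhere in the cell. Her reporter may therefore be showing mostly the peptide pool. However brilliant those varicosities are, they cannot tell her whether it would reveal a small synapse in the bush. For now, output there is unresolved.

She should first trace single-cell clones with a membrane marker, so that overlapping neighbors cannot pass for one mixed branch. Then comes the step that matters most: she should image nsyb::GFP and compare it with syt::GFP, peptide and DenMark in every region.

Next, she scores input, synaptic output and peptide release separately. DenMark with nsyb::GFP but no peptide suggests both input and synaptic output, even without syt::GFP. All the markers together suggest a mixed branch that also releases peptide. Peptide-rich varicosities without DenMark suggest peptide output, often non-synaptic. DenMark with neither vesicle reporter suggests input. A faint, even glow along the primary neurite is probably cargo in transit.

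Finally, she checks disputed regions by serial-section immunogold electron microscopy. She should require clustered clear vesicles or a dense bar facing a postsynaptic thickening, since classic T-bars can be rare, and she should look between varicosities too. If her antibody fails on sections, she can express a peptide that has a proven antibody, provided its native projections can be told apart from her cell. To catch exocytosis, she can incubate in 0.4% tannic acid for 30 minutes before fixing. Gold labeling will miss many peptide-poor twigs, so a few synapses establish output without measuring its share.

These reporter preferences are inferred from staining in one cell class. Her bush may yet prove purely receptive, and these checks are how she finds out.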